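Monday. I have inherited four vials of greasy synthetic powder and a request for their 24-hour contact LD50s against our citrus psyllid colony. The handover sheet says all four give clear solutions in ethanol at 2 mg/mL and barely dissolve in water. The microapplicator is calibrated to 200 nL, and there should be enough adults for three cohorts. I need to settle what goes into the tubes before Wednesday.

Plain ethanol is tempting, but a clear solution tells me nothing about how much enters the insect. Without surfactant, compounds like these can look at least ten times weaker, or entirely inactive. Poor spreading and uptake on the waxy cuticle is the likely reason, though that is unproven.

So I will include 0.01% Tween-80 from the start. I will make 100 µL up to 10 mL with absolute ethanol, then dilute that hundredfold in ethanol. My top dose of 300 ng in 200 nL needs 1.5 mg/mL. Four threefold dilutions take me to 3.7 ng, and I must make them in the Tween vehicle so the surfactant stays constant. Controls get that vehicle too.

I will dose the abdomens of ten chilled adults per level in each cohort, require control mortality below 10%, and correct for it before fitting.

The benefit is documented for very few compounds, so I will also run the top dose in plain ethanol with its own control. Other solvents and higher doses can wait until both versions fail.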